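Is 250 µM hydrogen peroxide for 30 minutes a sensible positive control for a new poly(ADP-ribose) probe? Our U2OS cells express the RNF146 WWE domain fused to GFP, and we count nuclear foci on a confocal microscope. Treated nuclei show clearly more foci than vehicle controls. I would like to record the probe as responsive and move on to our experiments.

Borrowing a peroxide dose from immunoblotting is standard, and it goes wrong when the WWE sensor uses split luciferase. That light output is suppressed above roughly 50 µM, which can hide a real response. You are counting GFP foci, however, so there is no luciferase reaction to disturb and that ceiling does not apply.

Keep 250 µM for 30 minutes. Compare foci per nucleus with vehicle using identical imaging settings, and check that a PARP inhibitor prevents the increase. If it does, read the extra foci as poly(ADP-ribose) and carry on.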